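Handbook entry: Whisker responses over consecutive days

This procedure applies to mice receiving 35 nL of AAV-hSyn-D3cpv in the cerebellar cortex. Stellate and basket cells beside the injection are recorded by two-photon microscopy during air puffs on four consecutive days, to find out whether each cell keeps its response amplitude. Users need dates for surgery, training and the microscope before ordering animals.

1. Skip the usual three-week wait. These cells are bright by days 3–4 but may deteriorate around day 6.
2. Give 15% mannitol (30 mL/kg, intraperitoneally) 15 minutes before the virus, extending usability to about day 12.
3. Count backward from day 10, for safety. Four daily sessions must start by day 7, so book days 5–8.
4. Habituate before surgery, because three days of recovery leave only days 3–4 for head-fixation training.
5. Pilot your batch, because these timings are thinly supported. Finish two to three days before axons bead, somata swell or cells vanish.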